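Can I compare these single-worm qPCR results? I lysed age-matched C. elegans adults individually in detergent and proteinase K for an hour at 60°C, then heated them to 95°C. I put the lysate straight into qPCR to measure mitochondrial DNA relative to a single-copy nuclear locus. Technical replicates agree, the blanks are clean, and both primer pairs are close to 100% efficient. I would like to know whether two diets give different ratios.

Rejecting these results because of the warm lysis would waste usable data. That treatment is a problem when you need intact RNA, which it can degrade without reducing yield. For that purpose you would bead-mill undigested worms. Both your targets are DNA, so your preparation is suitable.

Average the technical replicates and calculate each worm's mitochondrial-to-nuclear ratio as 2^(nuclear Ct − mitochondrial Ct). Then compare the log ratios between diets, accounting for animals that shared a plate or batch. You can keep the same lysis for future samples.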